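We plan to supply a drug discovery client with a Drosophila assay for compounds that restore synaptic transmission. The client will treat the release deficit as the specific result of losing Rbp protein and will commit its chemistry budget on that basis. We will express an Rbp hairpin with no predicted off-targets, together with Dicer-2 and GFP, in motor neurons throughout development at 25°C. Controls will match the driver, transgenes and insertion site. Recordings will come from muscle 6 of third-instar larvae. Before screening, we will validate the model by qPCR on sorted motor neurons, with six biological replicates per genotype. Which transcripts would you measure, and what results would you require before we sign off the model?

Would lower Rbp mRNA be enough? It would show that the hairpin works, but the client is relying on a stronger claim, that losing Rbp protein specifically causes the deficit.

What does the design already cover? Matched controls account for the driver, Dicer-2, GFP and insertion site, while sorting limits dilution by other cells. The off-target prediction makes direct silencing of another gene less likely.

Could a perfectly specific hairpin still mislead? I think so. Rbp is an active zone scaffold, and these neurons will lack it throughout development. They might respond by changing expression of other release genes, so that the deficit partly reflects a broader presynaptic change. Neither the controls nor the prediction excludes that, and measuring Rbp alone would miss it. Its partners and some vesicle genes therefore belong on the panel, and none should serve as a normalizer.

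Would normal transcripts settle the matter? No, because mRNA does not establish protein loss or causation. Conversely, rescue alone could reverse secondary changes too, so it cannot replace the panel.

What would I measure, then? I would assay Rbp outside the hairpin region, together with brp, cac, unc-13, Rim, Liprin-alpha, Syd-1, Syt1 and nSyb, normalized to RpL32 and a second stable housekeeping gene, across six independent sorts per genotype.

What would earn my signature? I would require at least 70% Rbp knockdown, with the 90% confidence interval for every other transcript lying within 0.75 to 1.33 times control. These are judgment limits to agree beforehand, and mere nonsignificance would not pass. My two further safeguards would be staining that confirms Rbp loss at muscle 6 boutons, and restoration of evoked release by hairpin-resistant Rbp. If other transcripts shift, I would withhold the Rbp-specific claim and tell the client before chemistry begins.

I am fairly confident that Rbp and release will both fall, but uncertain whether the rest of the panel will hold steady.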